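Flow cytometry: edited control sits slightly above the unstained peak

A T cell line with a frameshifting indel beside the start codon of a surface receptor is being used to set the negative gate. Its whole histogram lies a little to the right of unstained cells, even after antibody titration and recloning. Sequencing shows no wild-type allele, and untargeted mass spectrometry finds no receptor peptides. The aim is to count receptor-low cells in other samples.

Possible cause: The control may still make receptor. Translation can apparently begin at a later in-frame ATG, even one preceded by many out-of-frame ATGs, and supply up to around 10% of the usual amount. Untargeted mass spectrometry may miss this. Gating on such cells would score real low expressers as negative. The size estimate comes from one unrelated protein, so test your line.

Remedy: Check for persisting mRNA by qRT-PCR, and try a second antibody against a retained epitope. Above all, make an independent whole-gene deletion, confirming both the locus and the absence of transcript. Stain parental (W), indel (M) and deletion (N) cells together, and acquire them at identical settings with every peak on scale. Calculate the residual fraction from mean fluorescence as (M − N)/(W − N). If M reproducibly exceeds N, gate on the deletion. If they coincide, keep the existing gate.

Interim measure: Determine background independently, for example by omitting the receptor antibody, and record the remaining shift as possible residual receptor.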